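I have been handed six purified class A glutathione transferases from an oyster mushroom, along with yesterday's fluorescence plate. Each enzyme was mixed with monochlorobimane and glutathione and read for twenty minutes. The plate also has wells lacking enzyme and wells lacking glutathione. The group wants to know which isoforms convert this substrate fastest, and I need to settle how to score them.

Can I treat the wells lacking glutathione as negative controls? With 4-methylumbelliferyl acetate I couldn't. Fungal class A enzymes can slowly cleave that ester unaided, and glutathione speeds some up while hiding others. I would score both conditions separately and use the glutathione-free reaction to report ligand binding.

But my substrate is monochlorobimane, whose fluorescent product is the glutathione conjugate itself. That cannot form without glutathione, so the usual controls stand. I'll take initial slopes with glutathione, subtract the matching enzyme-free slope, divide by enzyme concentration, and rank the six.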